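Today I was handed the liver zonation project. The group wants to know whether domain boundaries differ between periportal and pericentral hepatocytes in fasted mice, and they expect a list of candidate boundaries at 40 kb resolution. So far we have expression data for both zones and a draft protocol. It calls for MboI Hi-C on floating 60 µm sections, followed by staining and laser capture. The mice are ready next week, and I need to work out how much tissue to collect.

Before counting cells, I need to know that MboI will cut, because every boundary call depends on ligating those ends. At 60 µm I should expect poor digestion, and collecting more tissue would only give me more poorly cut chromatin. I will section at 8–10 µm.

My instinct says that such sections will disintegrate, but fixation supplies the strength. Small liver blocks given 1% paraformaldehyde for 4 h at 17°C, then quenched with glycine, yield thin sections that survive the hour in 1.2% SDS at 65°C.

The thickness limit rests on one enzyme and one fixation, so I will check spare tissue on a gel. I want a shorter smear after MboI and a sharp, high band after ligation. A micrococcal nuclease ladder cannot settle this, since thick sections give one too.

Now I can count. A 40 kb map needs roughly 1,500 diploid equivalents, or 9 ng at 6 pg each. Sliced nuclei contribute about half an equivalent apiece, so I will collect around 3,000 nuclear profiles per zone for each library.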